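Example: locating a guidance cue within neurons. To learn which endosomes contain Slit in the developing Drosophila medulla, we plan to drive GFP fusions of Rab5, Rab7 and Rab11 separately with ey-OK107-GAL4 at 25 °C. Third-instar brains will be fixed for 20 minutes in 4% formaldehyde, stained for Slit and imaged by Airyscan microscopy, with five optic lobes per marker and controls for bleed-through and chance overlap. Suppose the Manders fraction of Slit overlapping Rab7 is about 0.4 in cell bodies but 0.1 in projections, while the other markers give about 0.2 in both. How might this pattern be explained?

If this pattern proved misleading despite clean bleed-through and chance-overlap controls, the cause would probably lie in the tissue or in what was counted as Slit.

One possibility is that excess GFP-Rab disturbs trafficking enough to deform the optic lobe. Wild-type Rab fusions are generally well tolerated in fly neurons, however, unlike dominant-negative or constitutively active forms. They can enlarge endosomes and shift overlap modestly, but creating a fourfold regional difference through malformation would require disruption that should be obvious in the images. That is unlikely at 25 °C.

Another is that Slit is secreted, so extracellular protein among tightly packed projections could inflate the Manders denominator. This would lower all three markers together. Instead, Rab7 falls from twice the Rab5 and Rab11 values to half of them, which a shared dilution cannot produce.

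The likeliest explanation is therefore the normal polarity of neuronal endosomes. Early (Rab5) and recycling (Rab11) endosomes operate in both cell bodies and projections, whereas late (Rab7) endosomes move retrogradely and accumulate near somatic lysosomes. Provided the values exceed chance overlap, Slit appears to undergo uptake and recycling in both regions, with Rab11 possibly also carrying newly made Slit for secretion, while Slit bound for degradation collects mainly in cell bodies. The 0.1 in projections may be near background. Fixed images cannot show whether somatic Slit arrived from projections or was internalised locally, and the fractions need not sum to one, since markers overlap and some Slit lies in other compartments.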